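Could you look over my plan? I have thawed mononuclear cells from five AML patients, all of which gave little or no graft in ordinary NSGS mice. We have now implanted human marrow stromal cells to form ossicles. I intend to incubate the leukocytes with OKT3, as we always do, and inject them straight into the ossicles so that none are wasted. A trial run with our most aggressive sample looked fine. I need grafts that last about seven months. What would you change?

Inject intravenously. Brief OKT3 treatment that controls T cells by that route can fail inside an ossicle or bone, and graft-versus-host disease may then end the experiment before a slow leukemia establishes. One untested explanation is that antibody-coated T cells are cleared more readily from blood than from a niche. Your trial run offers little reassurance, because vigorous AML seems to suppress or outcompete surviving T cells. Circulating AML colonizes ossicles about as well as locally injected AML, even without irradiation.

1. Give the ossicles 4–8 weeks to develop.
2. Incubate the leukocytes with 1 µg OKT3 per million cells for 15–30 minutes, and do not wash them.
3. Inject 0.4–1.0 million cells per mouse intravenously. Include mice without ossicles to see what the niche contributes.
4. Follow weight and clinical signs regularly. Stain blood about monthly for human CD45, CD3, CD33, CD34 and CD14.
5. Call engraftment at 1% or more human CD45-positive cells bearing CD33, CD34 or CD14. Separately, call T-cell expansion at 1% or more bearing CD3, and watch those animals more closely.
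6. Harvest at about 30 weeks, or sooner at humane endpoints. Analyze each ossicle apart from mouse marrow, since weak grafts may never appear in blood.
7. Confirm patient mutations in sorted blasts, and compare variant allele frequencies between the input and replicate mice.

If you must inject locally, physically deplete T cells or purify blasts first. About 6 µg OKT3 per million cells has worked in bone, but it would need piloting in ossicles.

Expect some samples to fail by either route. The evidence is thin and other labs' results are mixed, so check this advice by following CD3 and ossicle engraftment in a small group given one of your weak samples.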